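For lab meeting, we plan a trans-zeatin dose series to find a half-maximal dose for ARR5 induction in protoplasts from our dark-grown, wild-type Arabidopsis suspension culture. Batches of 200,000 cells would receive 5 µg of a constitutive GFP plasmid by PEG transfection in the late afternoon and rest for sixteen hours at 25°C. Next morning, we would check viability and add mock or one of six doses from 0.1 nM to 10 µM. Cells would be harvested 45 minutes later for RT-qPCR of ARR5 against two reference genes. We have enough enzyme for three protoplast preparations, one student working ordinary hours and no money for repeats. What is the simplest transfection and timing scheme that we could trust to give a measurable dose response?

What does the transfection contribute? I am measuring endogenous ARR5 in wild-type cells, and nothing in that measurement uses GFP. Could it still serve as a harmless health check? It reports uptake, which I don't need, while PEG and the extra washes stress membranes and cost cells. Foreign DNA and impurities in the preparation might also disturb transcription. A viability stain on a spare aliquot tells me enough.

Should I drop the overnight rest too? Sixteen hours without hormones could reduce responsiveness, and the cells will begin rebuilding their walls. However, freshly digested cells are stressed, and any cytokinin carried over from the culture could raise basal ARR5. Washing and resting should lower that background, and the schedule suits one student's working day.

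Could darkness or the short exposure hide the response? Cytokinin receptors signal without light, and ARR5 is a primary response gene, so 45 minutes is reasonable. Might the doses miss the midpoint? Tenfold steps comfortably span the receptors' nanomolar affinities, although they will locate it only roughly.

Is the vehicle innocent? If DMSO or alkali rose with the dose, it could distort the top of the curve, so its concentration must be constant.

What would I commit to? I would omit both plasmid and PEG, rest the washed protoplasts for sixteen hours at 25°C in the dark in hormone-free, osmotically supported medium, check viability, and treat for 45 minutes. Each of the three preparations would supply one complete series. My two precautions would be to match the vehicle in every tube and to finish the first preparation's qPCR before digesting the second.

I expect severalfold induction with a midpoint in the low to tens of nanomolar. I am fairly confident of a measurable curve, but less sure of that midpoint in this particular cell line.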